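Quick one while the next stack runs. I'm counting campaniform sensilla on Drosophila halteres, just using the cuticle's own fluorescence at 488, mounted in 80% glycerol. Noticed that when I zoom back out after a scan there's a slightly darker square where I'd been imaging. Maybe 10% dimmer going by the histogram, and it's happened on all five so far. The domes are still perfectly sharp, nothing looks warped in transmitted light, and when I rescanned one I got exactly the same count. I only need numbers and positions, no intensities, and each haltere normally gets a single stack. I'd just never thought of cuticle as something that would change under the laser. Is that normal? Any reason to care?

Yes, that's normal, and for counts and positions there's no reason to care. It's ordinary photobleaching. Cuticle's autofluorescence comes from molecules that fade under the laser just as dyes do, and the square marks where you scanned. Zooming in concentrates the light on a smaller area, which makes it easier to see.

Losing about 10% of the brightness won't move or hide a sensillum that is otherwise clearly visible. Sharp domes, an unchanged transmitted light image and an identical recount are the checks I'd have wanted, and you've already done them. The five you have are fine to use.

Keep the same settings. If you ever need overlapping stacks or several passes over a faint specimen, find your focus with a quick, low-power scan and take the most important field first. It would only need proper attention if you began comparing intensities, or if domes started fading from view before a stack finished.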